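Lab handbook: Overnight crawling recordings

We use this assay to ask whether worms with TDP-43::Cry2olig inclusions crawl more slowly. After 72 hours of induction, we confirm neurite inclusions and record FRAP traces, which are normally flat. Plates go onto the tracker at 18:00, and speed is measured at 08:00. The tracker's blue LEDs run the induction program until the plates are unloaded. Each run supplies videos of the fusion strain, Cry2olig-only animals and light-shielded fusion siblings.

The clock for reversal of light-induced inclusions starts when illumination stops. In darkness, TDP-43::Cry2olig inclusions can give flat FRAP traces at six hours, then dissolve near twelve, with a mainly nuclear pattern returning later. Reports are inconsistent between labs, so protocols with a dark wait need their own lifetime check. Our tracker continues induction through the recording, so there is no such wait, and the standard analysis applies.

1. Keep the 08:00 measurement. The worms are still receiving the light that drives inclusion formation.
2. Calculate mean speed per plate using identical tracking settings for all age-matched groups. Animals on one plate share conditions, so plates are the replicates.
3. Compare illuminated fusion worms with their shielded siblings. The fusion impairs movement even without light.
4. Compare them with illuminated Cry2olig-only worms as well. Light and the tag can cause mild crawling defects.
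5. Report the differences with confidence intervals and state the full 86 hours of exposure. The result describes crawling during continued induction.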